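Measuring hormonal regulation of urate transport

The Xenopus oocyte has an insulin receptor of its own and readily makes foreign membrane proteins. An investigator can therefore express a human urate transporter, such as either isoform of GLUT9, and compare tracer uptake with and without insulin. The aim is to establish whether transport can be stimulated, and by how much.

For GLUT9, carry out both insulin treatment and uptake in K⁺-free isotonic medium. A suitable solution contains 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4. Transfer oocytes from ND96 only after expression, apply 1 μM insulin at about 25°C, and include untreated and water-injected groups.

The choice of medium decides the conclusion. Insulin approximately triples GLUT9a uptake in the absence of K⁺, whereas no effect is detectable in standard ND96, with its 2 mM K⁺. GLUT9b ranks first by fold change in ND96 and second without K⁺.

Omitting K⁺ also separates the otherwise similar baselines, leaving GLUT9b's nearly threefold that of GLUT9a. Every fold change should therefore be accompanied by its absolute increment and the name of the buffer.

The benefit is established for GLUT9 uptake, while URAT1 and OAT4 remain unresponsive even without K⁺. For a new transporter, test both media on a single batch, each with and without insulin. Stay with ND96 when stimulation is comparable. When responses differ, present both and work in the medium that shows stimulation more clearly.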